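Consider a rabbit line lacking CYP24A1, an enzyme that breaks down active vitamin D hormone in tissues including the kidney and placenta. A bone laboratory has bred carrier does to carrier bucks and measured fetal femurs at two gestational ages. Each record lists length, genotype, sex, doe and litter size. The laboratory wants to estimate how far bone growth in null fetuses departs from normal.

Every fetal measurement reflects both the fetus's genotype and the pregnancy it shares. At one age, write

length = μ + C + G + L + e.

Here μ is the normal mean, C the shared effect of carrier breeding, G the fetal genotype effect (zero for wild types), and L and e are litter and individual noise.

Nulls average N = μ + C + G, while their wild-type siblings average S = μ + C. Therefore N − S = G. The term C vanishes, however stunted the litter is, and more carrier litters cannot separate it from μ.

We need pregnancies where C is zero. Concurrent wild-type × wild-type matings, matched for colony, age and parity, supply W = μ. Then S − W = C, and the requested total is N − W = G + C.

Since L does not cancel between crosses, precision depends on the number of does. Fit litter as random, with cross, genotype, sex and litter size as fixed effects. Fit each age separately, because C can change sign.

This derivation does not show that C is large in rabbits, so inspect its confidence interval. It also leaves maternal, paternal and sibling influences combined.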